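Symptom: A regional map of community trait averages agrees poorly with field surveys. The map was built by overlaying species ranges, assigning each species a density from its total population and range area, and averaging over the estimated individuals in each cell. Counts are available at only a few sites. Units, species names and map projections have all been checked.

Suspect the densities. A rangewide average says little about which species are common in one place, so it can introduce more error than it removes.

Rebuild each cell as the sum of its species' trait values divided by the number of species. This usually matches even individual-based field averages at least as well, because local abundance is often nearly unrelated to the trait.

Exceptions occur, and evidence beyond winter birds is thin. Compare both versions against your counts using the same species, and restore the densities only where R² and slope favor them.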